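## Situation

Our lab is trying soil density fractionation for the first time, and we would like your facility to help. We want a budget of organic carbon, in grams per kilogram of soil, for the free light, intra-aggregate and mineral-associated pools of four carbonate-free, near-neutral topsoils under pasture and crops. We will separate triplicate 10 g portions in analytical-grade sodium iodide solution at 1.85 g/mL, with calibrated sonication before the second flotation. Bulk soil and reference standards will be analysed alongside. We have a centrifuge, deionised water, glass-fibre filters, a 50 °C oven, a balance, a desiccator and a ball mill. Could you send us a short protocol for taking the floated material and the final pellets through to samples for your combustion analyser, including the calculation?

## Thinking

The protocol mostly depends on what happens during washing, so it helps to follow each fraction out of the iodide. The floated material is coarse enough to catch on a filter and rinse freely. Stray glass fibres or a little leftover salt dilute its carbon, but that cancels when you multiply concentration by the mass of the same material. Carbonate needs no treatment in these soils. If salt cancels, does the pellet need washing at all? Its clays have been loaded with sodium, and they stay flocculated while the liquid is salty. Rinsing removes that restraint, so fine clay can disperse and organic matter can dissolve. Calcium might hold the clay, but any carbon still dissolved would go down the drain however hard you spin. I expect repeated washing to bias the mineral-associated pool low, so I would leave the salt in.

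Collect the two floated fractions on separate filters, rinse with deionised water and transfer to tared dishes. Aspirate as much liquid as possible from each final pellet and move it, unwashed, into a tared dish, keeping any transfer water. Dry everything at 50 °C to constant mass, cool in the desiccator and weigh. Mill each whole fraction, salt included, and keep the sealed vials desiccated, since iodide takes up moisture.

Send some sodium iodide powder as a carbon blank, and label the salty samples so that we can arrange halogen trapping on the analyser.

Each pool in g/kg soil equals percent carbon times ten, times fraction mass, divided by dry starting soil mass. Use the pellet's mass including its salt, because that is the material we analyse. Report the summed pools as a percentage of bulk carbon.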